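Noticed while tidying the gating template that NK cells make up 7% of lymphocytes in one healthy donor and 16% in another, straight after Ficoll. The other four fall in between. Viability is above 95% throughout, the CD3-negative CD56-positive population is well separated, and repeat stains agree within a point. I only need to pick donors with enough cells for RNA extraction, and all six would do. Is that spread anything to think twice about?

No, that spread is normal. NK cells typically make up about 5 to 20% of blood lymphocytes in healthy adults, and with good viability, clean separation and repeats that agree, you are seeing ordinary differences between donors.

Go ahead with any or all of the six. Just size the starting material for the 7% donor: ten million PBMCs should contain roughly half a million NK cells, which is ample for a micro-scale RNA column even if you lose half during isolation.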